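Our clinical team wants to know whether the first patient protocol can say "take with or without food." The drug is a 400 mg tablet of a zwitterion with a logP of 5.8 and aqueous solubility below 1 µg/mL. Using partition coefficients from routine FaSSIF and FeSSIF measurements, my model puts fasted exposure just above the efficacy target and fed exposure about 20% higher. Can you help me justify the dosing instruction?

Before drafting it, repeat those solubilities with and without oleic acid/cholesterol, adding 0.53/0.027 mg/mL to FaSSIF (pH 6.5) and 6.5/0.72 mg/mL to FeSSIF (pH 5). Routine media contain no fatty acid and can give about double the fasted solubility, so your narrow margin could vanish and the food effect could grow.

Derive one coefficient set per recipe pair, without pooling, and rerun both meal conditions. This behaviour is known from only one compound, so show the team both predictions. If either puts fasting patients below target, obtain fasted clinical exposure data before allowing unrestricted dosing.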